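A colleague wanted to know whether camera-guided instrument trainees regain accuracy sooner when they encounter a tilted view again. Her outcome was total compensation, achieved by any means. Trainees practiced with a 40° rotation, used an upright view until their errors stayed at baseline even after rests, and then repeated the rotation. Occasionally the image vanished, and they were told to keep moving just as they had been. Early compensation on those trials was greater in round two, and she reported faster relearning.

Most people would start with a paired comparison of early compensation, and here that is correct. Trouble arises when blank trials are meant to isolate implicit adaptation, because quickly recalled aiming can survive an instruction to stop and inflate the second round. Aim reports or clamped feedback are then needed. Her outcome includes aiming by definition, however, and nobody was asked to suspend it. She should average the same early window in each round, subtract baseline, run a two-sided paired test, and report the gain as faster overall relearning.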